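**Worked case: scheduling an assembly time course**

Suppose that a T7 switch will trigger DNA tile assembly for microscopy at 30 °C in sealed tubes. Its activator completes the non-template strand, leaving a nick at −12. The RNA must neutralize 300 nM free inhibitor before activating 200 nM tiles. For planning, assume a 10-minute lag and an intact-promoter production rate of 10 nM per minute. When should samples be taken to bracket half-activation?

Evaporation is the usual concern in a long incubation, but these tubes are sealed.

The weaker assumption is that a rate for an unbroken recognition site carries over to one built from fragments. An interruption may cost little on one strand and much on its partner, so sequence alone cannot justify borrowing the figure.

Here the borrowed figure would put sampling too early. With steady transcription and fast one-to-one binding, half-response time is approximately lag + (free inhibitor + half the target) / production rate. An intact promoter gives 10 + (300 + 100)/10 = 50 minutes. A series ending at one hour could show no assembly, and sound tiles might be rejected.

For T7 at 30 °C, a template nick at −12 stays close to intact performance, but a non-template nick roughly doubles response times, possibly through weaker polymerase binding. Halving the assumed rate gives 10 + 400/5 = 90 minutes, or later if the lag also grows. As the factor is approximate, sample a pilot every 15 minutes for three hours, and centre the replicates on the midpoint it reveals.

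If the delay serves no purpose, rebuild the switch with a continuous non-template strand and a template strand ending at −12. Add the activator, now supplying template bases, at least equimolar to the gene, and plan the pilot around 50 to 60 minutes.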